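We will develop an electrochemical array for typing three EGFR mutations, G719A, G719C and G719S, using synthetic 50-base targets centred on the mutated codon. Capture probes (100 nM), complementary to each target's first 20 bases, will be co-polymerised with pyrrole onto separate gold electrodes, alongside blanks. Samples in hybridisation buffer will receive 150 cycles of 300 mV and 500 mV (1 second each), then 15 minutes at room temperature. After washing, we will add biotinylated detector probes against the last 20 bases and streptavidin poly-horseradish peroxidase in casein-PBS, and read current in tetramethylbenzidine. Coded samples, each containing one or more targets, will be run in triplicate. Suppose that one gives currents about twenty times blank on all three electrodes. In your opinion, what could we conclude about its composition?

Suppose the sample is reported as containing all three mutations, but decoding shows only one, despite low blanks and tight triplicates. The error would have to come from a step that needs DNA capture but does not depend on which mutation is present.

The probe positions supply that step. In a 50-base target centred on codon 719, the variable bases lie at about positions 24 to 27. The capture probe binds positions 1 to 20, and the detector binds positions 31 to 50. G719A, G719C and G719S change the same codon, from GGC to GCC, TGC and AGC respectively, and share their flanking sequences. Neither probe touches the mutation, so the three electrodes carry effectively the same capture probe. Every target, as well as wild-type sequence, can form a perfectly matched sandwich on every electrode. Potential cycling and washing cannot discriminate when there is no mismatch to act on. This cross-reaction follows directly from the design and should be essentially complete, while the blanks remain clean because they capture nothing.

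Nonspecific adsorption of the detector or poly-horseradish peroxidase could also raise all three currents. However, it should affect comparable polypyrrole blanks too, and casein limits it, so it is an unlikely source of a twentyfold difference.

The result therefore shows only that the sample contains at least one target with the shared EGFR flanks. It cannot reveal which variants are present or how many, since any single target should light up all three electrodes. Typing requires redesigned capture probes that span codon 719, with the discriminating base near the centre of a short duplex, or an allele-specific ligation step. Each mutant alone and the wild type should then be tested against every electrode to establish discrimination before coded mixtures are read.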